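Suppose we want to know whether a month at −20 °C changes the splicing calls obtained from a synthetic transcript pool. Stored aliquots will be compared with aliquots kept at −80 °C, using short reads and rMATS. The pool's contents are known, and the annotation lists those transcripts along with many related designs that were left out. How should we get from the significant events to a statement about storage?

Every correctly mapped read comes from a transcript in the tube, but reports only a short stretch of it. rMATS, meanwhile, draws its two-path candidates from the annotation. Designs left out of the pool therefore still generate candidates. Some become significant, conceivably through changing reads shared with transcripts that are present, and a tighter P cutoff does not eliminate them. Other added calls are real, so neither keeping nor discarding all the additions is correct.

It follows that structure must be tested separately from significance. Let T be the set of transcripts in the pool. An event is acceptable only if its first path fits some member of T and its second path does too.

To see what the surplus contributes, run identical alignments with the full annotation and with T alone. Match coordinates, then inspect all defining junctions in about 20 calls unique to the full run, pooling both temperatures. If many lack split reads, EventPointer BAM gives fewer false calls with this kind of annotation.

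Base the storage conclusion only on significant events whose two paths both fit T.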